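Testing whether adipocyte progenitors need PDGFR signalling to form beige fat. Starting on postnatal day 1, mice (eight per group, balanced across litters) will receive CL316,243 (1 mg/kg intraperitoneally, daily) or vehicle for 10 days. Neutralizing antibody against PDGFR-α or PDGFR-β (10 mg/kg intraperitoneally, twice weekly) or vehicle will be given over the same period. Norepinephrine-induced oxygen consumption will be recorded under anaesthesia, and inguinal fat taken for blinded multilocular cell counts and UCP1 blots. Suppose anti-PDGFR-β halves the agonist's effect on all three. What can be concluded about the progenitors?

An antibody injected intraperitoneally circulates and blocks its receptor on every cell it reaches. PDGFR-β is found on some adipocyte progenitors, but also on pericytes and vascular smooth muscle, and growing vessels rely on it to recruit their pericyte coat.

Could the effect therefore be vascular? In an adult with settled vessels, a short blockade might do little. These pups, however, are treated while the inguinal pad and its vessels are growing rapidly, and twice-weekly dosing should maintain exposure throughout. Poor pericyte coverage and leaky, badly perfused vessels are a realistic outcome. That could reduce multilocular cells and UCP1 by limiting the supply of oxygen, fuel and agonist. It could also lower norepinephrine-induced oxygen consumption, a whole-body measure that depends heavily on blood flow through interscapular brown fat. All three readouts would move in the same direction under either explanation, so their agreement cannot separate the two. Neither vehicle nor anti-PDGFR-α controls for this pericyte dependence.

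The result would show that systemic anti-PDGFR-β blunts the response to CL316,243 in neonates, but it would not establish that the progenitors themselves need the receptor. To test that, delete Pdgfrb inducibly in progenitors, for example with Pdgfra-CreER and a lineage reporter, and confirm that mural cells are spared and that pericyte coverage, perfusion and leakage are normal. Fewer labelled beige adipocytes in a pad with intact vessels would support a requirement within the progenitor lineage.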